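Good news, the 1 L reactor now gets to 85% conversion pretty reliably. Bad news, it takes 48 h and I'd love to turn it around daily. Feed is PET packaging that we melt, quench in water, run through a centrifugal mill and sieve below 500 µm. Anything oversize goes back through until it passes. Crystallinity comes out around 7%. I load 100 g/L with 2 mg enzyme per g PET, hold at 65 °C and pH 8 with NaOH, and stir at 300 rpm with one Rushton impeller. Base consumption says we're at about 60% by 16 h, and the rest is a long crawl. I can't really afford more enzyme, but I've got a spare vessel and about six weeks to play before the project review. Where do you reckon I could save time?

My best bet is finer feed. Milling only until everything passes 500 µm probably leaves much of the mass near that size, and those particles erode slowly after the fines have gone. Mill with liquid nitrogen or dry ice, and compare a cut below 250 µm with your usual feed in the spare vessel.

Regrind cold too, since repeated warm passes may turn mobile amorphous PET into a rigid amorphous form that digests slowly, even at 7% crystallinity. To check, compare first DSC heating scans of your powder and unmilled quenched PET. Only the mobile fraction contributes to the glass transition step, so a smaller step at similar crystallinity suggests milling damage.

The other suspects are enzyme decay and PET ageing or crystallizing at 65 °C. To separate them, pull slurry at 16 h and incubate well buffered portions with fresh enzyme, fresh PET or nothing, following product by HPLC. Run DSC on the washed residue too.

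If fresh PET digests quickly, the remaining solids are the limit. Grind finer and colder if they're still amorphous, or try 60 to 62 °C if crystallinity has climbed substantially. If only fresh enzyme helps, split your existing dose between 0 and 12 h, and add dilute NaOH near the impeller to avoid alkaline pockets. Stir faster only if solids settle or float.

I'd spend one week diagnosing, three optimizing and two repeating the winner. Check the endpoints by residual dry mass, because base consumption undercounts conversion when MHET accumulates.

If 24 h stays out of reach, run both vessels staggered by a day. That gives you a daily batch at 85% with the same enzyme per gram.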